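An encouraging intermediate signal can overstate success whenever further requirements remain. I have been reading about two examples.

A low dose of a soap-like additive can stop a thawed protein solution from growing cloudier while saving almost none of the protein. The clumps have already formed, and merely stop enlarging. Real protection is judged by spinning the sample and measuring what stays dissolved.

Malaria cysts in a mosquito's gut seem to promise an infectious insect. At high temperatures, however, many such infections never reach the salivary glands, possibly because cysts are cleared or fail to burst. In both cases, the convenient measurement stops short of the wanted result.

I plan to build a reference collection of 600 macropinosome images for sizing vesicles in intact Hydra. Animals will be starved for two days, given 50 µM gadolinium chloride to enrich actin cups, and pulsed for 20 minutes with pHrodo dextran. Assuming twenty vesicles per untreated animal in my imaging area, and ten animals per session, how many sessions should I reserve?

Any discount for the drug would convert an early sign into finished product at an unmeasured rate, and later failures would make me overoptimistic. Cups are my flat cloudiness trace or gut cysts, while filled vesicles are my soluble protein or infected glands. If I assumed a threefold gain, I could finish with only about 200 images.

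This treatment gives many more cups but no detectable increase in filled macropinosomes. Evidence is sparse, and nobody knows whether cups abort or poor acidification hides the dye. I will therefore use the untreated yield: thirty animals, over three sessions. In the first, I will also pulse controls and count vesicles after washing. Only a gain there would justify releasing a booking.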